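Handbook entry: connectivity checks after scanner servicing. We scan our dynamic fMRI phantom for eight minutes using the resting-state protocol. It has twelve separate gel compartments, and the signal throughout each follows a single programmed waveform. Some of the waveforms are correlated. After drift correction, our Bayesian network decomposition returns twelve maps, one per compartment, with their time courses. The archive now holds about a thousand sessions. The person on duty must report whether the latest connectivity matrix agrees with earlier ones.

Use the existing twelve-mode fit.

1. Confirm that each map covers one compartment, because this establishes what its time course represents. In large human cohorts, a coarse stochastic PROFUMO fit can blend subregions with different activity, probably creating spurious edges, and 100–150 modes can help. Each compartment here follows one waveform, so extra modes have no hidden signals to separate.
2. Compare each time course with its programmed waveform. This catches timing and drive faults before they enter the matrix.
3. Calculate partial correlations with the Tikhonov parameter used for the archive, such as 0.01. Changing the regularisation would shift edge strengths even on a stable scanner.
4. Convert the edges with z = atanh(r), which makes their sampling variance less dependent on their strength.
5. Correlate the upper triangle with the archive mean, and inspect the edgewise differences too, since correlation misses uniform scaling.
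6. Report whether the session lies within the historical range. If it does not, check the phantom's positioning and the scanner, because the programmed sources have not changed.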